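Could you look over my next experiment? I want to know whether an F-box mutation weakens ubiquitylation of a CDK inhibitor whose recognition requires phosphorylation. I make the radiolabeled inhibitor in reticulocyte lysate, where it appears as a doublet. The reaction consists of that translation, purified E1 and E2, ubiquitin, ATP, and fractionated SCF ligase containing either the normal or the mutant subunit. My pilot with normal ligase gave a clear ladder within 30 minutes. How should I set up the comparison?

A hasty result obtained after stripping the phosphates from that doublet could make both ligases look inactive. Use your translation as it is.

Phosphates acquired in reticulocyte lysate can mislead when the protein goes into mitotic extract. There, they may speed its conversion to a hyperphosphorylated form that escapes destruction, and it is worth comparing untreated substrate with a portion exposed to phosphatase beads. Your reaction uses fractionated ligase, with no mitotic extract to drive that conversion. It may also lack the kinases needed to restore the phosphates that the ligase recognizes.

Divide one translation between the two ligases so that both receive identical substrate and the same amount of lysate. Match the ligase concentrations, and include a reaction without ligase to measure any activity from the lysate itself. Sample at zero and several times up to 30 minutes. Divide the ladder signal by the total lane signal, subtract the no-ligase value, and compare the early slopes. Repeat with independent ligase preparations, keeping to one lysate lot.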